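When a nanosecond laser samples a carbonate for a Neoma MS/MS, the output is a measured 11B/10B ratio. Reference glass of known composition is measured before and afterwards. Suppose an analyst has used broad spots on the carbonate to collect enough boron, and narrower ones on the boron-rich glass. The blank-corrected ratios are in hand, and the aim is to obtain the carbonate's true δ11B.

Write each measured ratio as the true ratio times a fractionation factor f. Then

measured sample/glass = true sample/glass × f_sample/f_glass.

Bracketing assumes that the last term equals one. Here a wider sample beam pushes it above one, raising δ11B by about 1000 × (f_sample/f_glass − 1)‰, although plasma loading predicts a decrease. To restore cancellation, remeasure with equal diameters and otherwise identical settings, even if the carbonate ablates faster. Evidence for the rise is limited, so check it by varying the beam on one homogeneous carbonate while holding the glass beam fixed.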